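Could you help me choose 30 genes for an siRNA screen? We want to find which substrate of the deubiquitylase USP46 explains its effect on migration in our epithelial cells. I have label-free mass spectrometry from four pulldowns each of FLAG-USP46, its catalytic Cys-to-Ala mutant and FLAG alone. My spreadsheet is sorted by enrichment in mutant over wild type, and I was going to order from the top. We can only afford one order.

Ranking by mutant over wild type assumes the mutant traps substrates, but it can lose them, probably because free ubiquitin plugs its active site. Your migration gene could be at the bottom of that sheet.

Before ordering, test each bait separately against FLAG alone, starting at twofold enrichment and a 5% false discovery rate. Draw your 30 from both lists, including proteins consistently recovered only by wild type. Evidence for plugging is limited, so blot your pulldowns for ubiquitin. If strong mutant-specific bands appear at 8–17 kDa, order the wild-type-only binders first.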